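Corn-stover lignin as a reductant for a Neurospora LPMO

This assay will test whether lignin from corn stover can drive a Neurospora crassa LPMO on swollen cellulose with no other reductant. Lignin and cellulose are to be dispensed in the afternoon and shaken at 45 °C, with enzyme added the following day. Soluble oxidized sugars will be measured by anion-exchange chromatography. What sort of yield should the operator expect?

Most people would run that schedule and take the yield as the lignin's full ability. It might come out too low. With wheat-straw lignin and MtLPMO9, a day with swollen cellulose at 50 °C before enzyme addition reduces oxidized sugar, although nothing is removed. Findings vary among labs, and for corn stover at 45 °C this is a risk to check.

1. Prepare three tubes in which unsoaked lignin and enzyme reach the cellulose together. These show the yield without a wait.
2. Prepare three on the overnight schedule, using identical amounts, so that only the wait differs.
3. Give each schedule enzyme-free blanks, because background signal must not count as product.
4. Stop all tubes at the same interval after enzyme addition, so that each enzyme dose works equally long.
5. Subtract the blanks and compare means. A shortfall beyond the replicate scatter shows that waiting costs product.
6. Keep the overnight schedule if its yield is equal or higher. Otherwise, add lignin and enzyme together.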